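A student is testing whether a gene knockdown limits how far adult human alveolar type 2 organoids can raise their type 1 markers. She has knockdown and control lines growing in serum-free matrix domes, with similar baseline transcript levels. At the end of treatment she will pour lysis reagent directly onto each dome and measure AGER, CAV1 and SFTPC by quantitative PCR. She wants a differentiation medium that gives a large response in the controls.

Begin with what reaches the assay. Each cell type contributes RNA roughly in proportion to its abundance, its expression per cell and the fraction recovered:

Signal ∝ Σ (cell number × expression × recovery).

When recovery requires live dissociation, the last term can dominate. Removing Wnt activators and growth factors while inhibiting LATS can produce compact, vacuolated adult organoids whose cells are damaged on release. One would then add the inhibitor to complete expansion medium, which still induces AGER.

Here the domes are lysed directly. Cells yield RNA whether or not they could have been separated alive, so recovery is approximately constant and drops out. What remains is to obtain strong marker expression with little residual type 2 signal, which withdrawal does well.

She should therefore use the usual recipe. Expand for about ten days, remove CHIR99021 and growth factors, add a LATS inhibitor and feed for about a week. Lyse, normalize to stable reference genes, and compare induction between lines against their own untreated domes.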